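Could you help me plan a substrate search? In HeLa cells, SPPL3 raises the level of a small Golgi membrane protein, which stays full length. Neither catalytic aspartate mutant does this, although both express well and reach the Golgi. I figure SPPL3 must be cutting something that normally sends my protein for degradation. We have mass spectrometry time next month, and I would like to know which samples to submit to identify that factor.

First establish that there is a cut to find. Those aspartates might also hold and shield your protein, so both mutants could fail through lost binding.

Make a PAL-motif mutant, leaving both aspartates intact. Confirm normal expression, Golgi localization and no cleavage of a known substrate. Then compare your protein's abundance and co-immunoprecipitation across all constructs, correcting for target recovery.

If the PAL mutant still gives the full increase, cancel the search, because cleavage is unnecessary. If every inactive mutant binds but gives no increase, proceed. If none binds, your premise remains unproven.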